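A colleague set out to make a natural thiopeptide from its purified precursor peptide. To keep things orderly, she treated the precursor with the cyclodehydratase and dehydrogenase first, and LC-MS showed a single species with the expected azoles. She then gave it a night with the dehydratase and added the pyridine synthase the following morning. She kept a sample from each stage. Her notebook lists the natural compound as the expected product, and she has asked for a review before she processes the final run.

The expected product needs reconsidering, because dehydration ran without the pyridine synthase, which is the macrocyclase. Correct azoles do not guarantee correct dehydration. Ring closure probably competes with the dehydratase, removing intermediates before slow sites react. When it is postponed, even a normally spared serine has time to lose water.

For lactazole, her schedule dehydrates all five free serines and gives mainly a product 18 Da too light. Adding dehydratase and macrocyclase together after the azoles reverses the error, giving a product 18 Da too heavy. She should proceed as follows.

1. Count the serines left after azole formation and expect that many water losses if dehydration went to completion. Allow for threonines too.
2. Measure the sample saved just before cyclization. Subtract 20.026 Da per azole and 18.011 Da per dehydration from the precursor mass, and find the count that fits. This is her most informative check.
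3. Subtract the released leader amide and another 18.011 Da from that intermediate to obtain the neutral macrocycle mass.
4. Extract chromatograms for the native product and at least one water on either side, using windows of about 0.1 m/z. Doubly charged ions lie 9.005 apart. The native trace alone could show a minor component and miss the main one.
5. Extract the leader amide, and inspect about ±100 m/z around the quadruply charged precursor for stalled intermediates.
6. Locate extra or missing dehydrations by MS/MS. Call a peak native only when its retention time and fragments match an authentic standard.

To make the natural compound, she should first try all enzymes together at 1–2 µM each, with 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C. The competition model is inferred from one pathway, and some others do work azoles first, so she should compare all three schedules with her enzymes.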